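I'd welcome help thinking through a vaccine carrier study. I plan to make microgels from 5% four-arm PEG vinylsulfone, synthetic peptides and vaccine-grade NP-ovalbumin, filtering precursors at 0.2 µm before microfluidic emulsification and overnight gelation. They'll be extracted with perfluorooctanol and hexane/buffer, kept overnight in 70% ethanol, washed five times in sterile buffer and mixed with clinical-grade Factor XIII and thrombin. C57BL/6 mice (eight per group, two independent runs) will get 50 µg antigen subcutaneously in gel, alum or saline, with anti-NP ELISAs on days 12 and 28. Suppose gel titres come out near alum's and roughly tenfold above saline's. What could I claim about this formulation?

Let's ask what, besides the carrier, could lift titres tenfold. Endotoxin is the obvious candidate, since neither filtration nor ethanol reliably removes it. But we would need an adjuvant dose confined to the gel arm. The usual source, crude ovalbumin, has been replaced with vaccine-grade material shared by all groups. Our enzymes are clinical grade, the polymer and peptides are synthetic, and the particles are washed extensively. An endotoxin assay on the final preparation is sensible, but contamination is an unlikely explanation.

Next, we have put the antigen through solvents and a night in ethanol, which could unfold some of it or wash some out. NP is a small, stable hapten, though, and T cell help depends on processed peptides, so our readout doesn't need native ovalbumin. Losses would tend to understate the gel's performance. Unfolding or aggregation might add some immunogenicity, but that would be part of the formulation we made, and matters mainly if we try to assign a mechanism or switch to a conformational antigen.

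With that result in both runs, we could claim that this microgel formulation enhances the anti-NP antibody response in C57BL/6 mice about tenfold over soluble antigen, reaching titres similar to alum at the same nominal dose and the times tested, without a conventional adjuvant. That is a sound formulation-level result. We would leave open whether retention, antigen presentation or local inflammation drives it, and whether affinity, durability or protection also match alum.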